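Do not assume a flip-out intersection is a subset of the parent count

In at least one split-GAL4 line in the adult female Drosophila abdominal ganglion, flip-out intersections with Cha-, Gad1- and VGlut-LexA give cell counts that sum to nearly twice the parent count. The Cha intersection alone labels about as many neurons as the parent. In this comparison, the intersections use a stop-cassette reporter and the parent is counted in separate animals with a direct reporter.

The usual reading treats each intersection as a subset, dividing to get a percentage of the pattern or subtracting to get an unlabelled remainder. That would make such a line entirely cholinergic and also mostly GABAergic. A single intersection can hide the problem, because the Gad1 count alone looks like an ordinary subset.

The likely explanation is that at least one intersection, with Cha the main suspect, labels neurons outside the counted parent pattern. GABA staining overlaps most of the Gad1 intersection and does not detectably overlap the Cha intersection. This argues against counting the same cells twice, but does not show which intersection holds the extra cells. Whether they lie outside the true driver pattern is unproven, since the parent could instead be undercounted.

By default, count the parent and all three major transmitter intersections, and report each separately with its spread and number of animals. Comparing their sum with the parent is a workable way to expose a mismatch, although counts cannot show which cells belong to the parent.

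If you need a fraction, stain about six ganglia per genotype for the reporter, GABA (1:100 is a workable antibody dilution) and nuclei. Image identically and count blind. Tally GABA-positive and GABA-negative reporter cells separately, because some Gad1 intersection cells do not stain. If the summed intersections fit within the recounted parent in both classes, nesting is plausible though unproven. If a clear excess remains, do not describe them as subsets. Either way, quote only the parent's own GABA-positive fraction, which is its double-positive cells divided by all its reporter-positive cells.

The Gad1, VGlut and dopaminergic TH intersections of the same line each stay below the parent count, but a smaller count does not establish nesting. Whether the excess extends to other parent lines, other reporters or males is unproven, so allow for it there too. Unless you have verified nesting or measured composition within the parent genotype, give no percentage and no remainder.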